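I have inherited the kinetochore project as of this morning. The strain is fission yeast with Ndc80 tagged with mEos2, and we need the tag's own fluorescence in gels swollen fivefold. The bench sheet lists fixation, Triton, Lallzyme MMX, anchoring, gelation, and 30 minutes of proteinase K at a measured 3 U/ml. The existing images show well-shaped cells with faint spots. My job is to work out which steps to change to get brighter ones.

My first thought is PMSF, since Lallzyme carries some protease. But with so little proteinase K, that contaminant appears to do part of the homogenizing, and blocking it risks small or distorted cells. I will leave it active. Instead, I will drop the Triton before wall digestion, which may keep the tag less exposed, and put 0.05% fresh glutathione in the gel mix to scavenge radicals. The evidence on inhibition is only qualitative, so I will confirm that cell width and nuclear diameter both still grow about fivefold.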